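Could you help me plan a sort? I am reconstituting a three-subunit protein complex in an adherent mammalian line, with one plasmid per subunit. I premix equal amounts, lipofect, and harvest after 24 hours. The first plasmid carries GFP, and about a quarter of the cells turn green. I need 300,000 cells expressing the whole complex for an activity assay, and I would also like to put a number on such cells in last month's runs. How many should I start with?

You have three plasmids, and only one of them is visible. Premixed lipofection delivers thousands of copies per cell, but uptake does not guarantee expression, and only about half of expressing cells may detectably express all three. Sorting on GFP would collect many incomplete cells.

1. Give each plasmid its own distinguishable reporter, avoiding channels where your assay product fluoresces. If channels are short, combine subunits onto fewer plasmids.
2. Transfect each plasmid alone for compensation or unmixing. Expect the reporters to look about half as bright when combined.
3. Set each threshold with a fluorescence-minus-one control, which receives every plasmid except that one.
4. Gate live singlets above all three thresholds. Record the any-positive and all-positive fractions separately.
5. Pilot both fixed total DNA and a full dose of each plasmid, comparing all-positive yield, geometric mean intensity and toxicity. Extra DNA may simply harm the cells.
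6. Divide 300,000 by the measured all-positive fraction to get your starting number of live cells, then allow for sorting losses.
7. Reanalyze the sorted cells for purity, and compare activity in complete, partial and negative populations. Plasmid qPCR on whole cells cannot confirm co-expression.

For last month's runs, use complete fraction = GFP-positive fraction × c / [c + q(1−c)]. Here c is the all-positive share of any-positive cells, and q is the share of partial cells showing GFP, which lies between 1/3 and 2/3 if your plasmids behave alike. With c a little over half, roughly 65 to 80% of green cells are complete, or 16 to 20% of your culture. Label that a derived estimate.

The evidence for that c covers just one line and one lipid under unoptimized conditions, so replace it with your pilot value. Efficient transfection may raise it, while dim reporters can make complete cells look partial.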